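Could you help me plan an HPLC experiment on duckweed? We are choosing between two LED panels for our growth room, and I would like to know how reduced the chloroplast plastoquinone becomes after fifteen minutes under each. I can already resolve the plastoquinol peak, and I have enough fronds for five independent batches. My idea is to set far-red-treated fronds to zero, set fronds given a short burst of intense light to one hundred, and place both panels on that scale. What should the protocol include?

Compare the panels by the reduced fraction of total plastoquinone, and use your scale only as a secondary index that is allowed to pass 100%.

A short burst reaches the rapidly accessible pool. In Chlamydomonas, that can leave about half the total reduced, while several minutes of ordinary light can bring it to roughly two-thirds. Exchange with stored plastoquinone is the probable cause, though it is inferred. Duckweed may not do this, so test it as follows.

1. Illuminate a single layer of fronds for the same time under each panel. Grind them in dry-ice-cold ethyl acetate with the light still on, and confirm that extraction is complete.

2. Establish duckweed's own references, using algal settings as starting points. For F_ox, try ten minutes above 700 nm at 50 µmol photons m⁻² s⁻¹, checked with 20 µM DCMU.

3. For F_red, try 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, checked with 5 µM DBMIB added a minute before. Make sure the inhibitors enter the fronds. Even perfect agreement cannot establish a limit for fifteen minutes of light.

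4. Cross-check the references with two hours of darkness in air and under anoxia. Avoid relying on qL, which can stay high in algae with strongly reduced plastoquinone.

5. Halve each extract and treat one half with 5 mM NaBH₄. The plastoquinol signal without treatment, divided by the signal with it, is your reduced fraction, F.

6. Present F first, alongside both references and each panel's spectrum, intensity and exposure time. Then give 100 × (F − F_ox)/(F_red − F_ox) with propagated reference errors. Do not trim high values, or the panels could falsely look identical.

7. If either panel exceeds F_red, sample at several times and measure total plastoquinone per unit of tissue. Rising F with a steady total would fit recruitment from storage, while a growing total would suggest synthesis.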